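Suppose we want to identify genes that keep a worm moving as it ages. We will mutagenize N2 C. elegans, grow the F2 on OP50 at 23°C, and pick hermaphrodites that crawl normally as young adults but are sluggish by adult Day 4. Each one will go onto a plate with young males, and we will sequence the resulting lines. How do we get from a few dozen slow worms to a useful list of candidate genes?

Before you think about sequencing, think about breeding, because every worm that leaves no offspring is a line you never get. By Day 4, these hermaphrodites are running out of sperm. Males help, but you get more progeny if the mothers have also had a short exposure to FUdR. Yes, that is the drug we use to stop eggs from hatching, and why it helps is still unsettled.

Give your synchronized F2 25 µM FUdR from 48 to 72 hours after egg preparation, then wash them onto seeded plates without drug. Six days after egg preparation, on Day 4, pick your slow animals and add Day 1 wild-type males. Look over the offspring, since we don't know whether the treatment affects their health, and confirm the phenotype in the F2 before sequencing.

Rehearse this with your starting strain. Give treated and untreated worms the same transfers and plenty of food, mate them singly on Day 4, and count viable young. If males alone give enough, or just as many, skip the drug. If you are short and the pulse clearly wins, use it for the screen.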